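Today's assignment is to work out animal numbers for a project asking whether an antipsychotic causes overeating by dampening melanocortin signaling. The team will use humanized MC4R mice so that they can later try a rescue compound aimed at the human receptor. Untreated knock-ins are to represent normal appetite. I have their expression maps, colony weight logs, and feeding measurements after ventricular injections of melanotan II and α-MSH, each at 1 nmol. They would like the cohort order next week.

My calculation assumes that untreated knock-ins signal normally, and these files cannot tell me that. A nanomole of either agonist can push a sluggish receptor to full effect, and normal expression says nothing about potency. We could end up studying the drug in mice that already have the defect we are looking for. I need a barely sufficient dose alongside a larger one before ordering anything.

First, I will use α-MSH, which mice actually make. They lack β-MSH, and neither it nor melanotan II need reveal a weakness toward α-MSH.

Second, I will request concentration-response curves for both receptors in cells at matched expression, ideally reading G protein activation directly. If response = maximum × dose/(dose + ED50), a k-fold potency loss shows best at √k times the wild-type ED50. Even a ninefold loss puts that at just three times ED50.

Third, and most important, I will pilot three- to fivefold steps in wild-type littermates to locate the smallest dose that reliably curbs feeding. I expect tens of picomoles.

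Fourth, both genotypes will get vehicle, that dose and fivefold more α-MSH. I am penciling in 40 and 200 pmol, meaning 2 µL at 20 and 100 pmol/µL. Support for these numbers is slim, so the pilot overrides them. The upper dose confirms responsiveness but could pass a defective line if used alone.

Fifth, I will inject two hours before darkness, collect five hours of intake, and scale it to each animal's baseline. I need the genotype-by-dose interaction, since significance in just one genotype proves no difference.

A low-dose deficit alone means reduced sensitivity, possibly including an effect of any tags. Failure at both sends me to a potent synthetic agonist and trafficking assays. Unresponsive littermates mean raising the low dose, while uniformly maximal responses mean lowering it. I can also check the logs today for early excess weight in homozygotes.

Only then can I size the cohorts and say whether they need wild-type arms.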